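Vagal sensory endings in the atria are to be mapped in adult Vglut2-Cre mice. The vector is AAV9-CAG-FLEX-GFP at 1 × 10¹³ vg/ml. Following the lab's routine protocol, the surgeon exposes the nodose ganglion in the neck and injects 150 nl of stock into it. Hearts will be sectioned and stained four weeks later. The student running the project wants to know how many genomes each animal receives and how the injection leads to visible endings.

An ending becomes visible when its neuron takes up vector, Cre switches on the reporter, and enough protein accumulates along the axon. Labeling therefore depends on the dose delivered to the cell bodies and on the time allowed.

Dose is concentration multiplied by volume. Since one nanoliter is 10⁻⁶ ml, each ganglion receives 1 × 10¹³ × 150 × 10⁻⁶ = 1.5 × 10⁹ vg. Filling long axons takes roughly three to four weeks, and the mouse must stay healthy throughout.

These requirements can conflict when AAV is deposited in the ventrolateral medulla, as in nucleus ambiguus tracing. Abrupt toxicity has been reported there after two to three weeks, which is the reason for diluting stocks about tenfold for that target.

Here the pipette enters a peripheral ganglion outside the skull, and nothing is injected into the medulla. That reason for dilution is absent, and lowering the dose could leave sensory neurons unlabeled. Inject the routine 150 nl of stock, give normal postoperative care, and perfuse at four weeks. Confirm GFP in nodose cell bodies, then map the atrial endings.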